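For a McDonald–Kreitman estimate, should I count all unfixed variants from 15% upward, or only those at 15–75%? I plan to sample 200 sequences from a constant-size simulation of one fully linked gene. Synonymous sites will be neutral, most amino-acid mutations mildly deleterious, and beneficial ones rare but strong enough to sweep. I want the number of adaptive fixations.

People will worry about selection on synonymous sites, but yours are neutral by design. The real difference is that one option sets aside a whole class of observations. If membership of that class depends on the property you're estimating, the leftovers give a slanted picture. Serum analysts face this when they discard precipitated protein and, probably, the metabolites attached to it.

In your gene, deleterious mutations attached to a sweeping background reach high frequency and fix. Cutting at 75% hides this relaxed constraint, so those fixations tend to be scored as adaptive.

Your first option should therefore be less biased, but confirm the regime. Take non-synonymous/(synonymous + 1) below 15%, subtract the same ratio at 15–75%, and bootstrap whole sequences. A clearly positive difference, with a positive 15–75% estimate, supports hitchhiking. Switch to the narrow window if the difference is near zero and beneficial competitors accumulate above 75%. Should background selection dominate, both can fall far short. Otherwise keep the high-frequency variants, and show both results with their counts.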